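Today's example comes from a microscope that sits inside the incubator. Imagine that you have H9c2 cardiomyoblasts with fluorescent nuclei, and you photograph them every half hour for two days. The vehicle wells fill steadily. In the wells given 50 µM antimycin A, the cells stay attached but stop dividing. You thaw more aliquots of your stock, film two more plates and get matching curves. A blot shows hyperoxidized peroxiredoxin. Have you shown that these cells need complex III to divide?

You have not, because every movie features the same powder. Antimycin is a fermentation mixture, and at this dose one lot can halt H9c2 division while others barely slow it. All may hyperoxidize peroxiredoxin alike, so your blot cannot decide, and saturating the target leaves room for other activities. Film about three lots, from at least two suppliers, beside vehicle on each plate. Measure oxygen consumption too. Blame complex III only if every lot that stops respiration also stops division. Nobody knows how often lots disagree, so plot each separately and look.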